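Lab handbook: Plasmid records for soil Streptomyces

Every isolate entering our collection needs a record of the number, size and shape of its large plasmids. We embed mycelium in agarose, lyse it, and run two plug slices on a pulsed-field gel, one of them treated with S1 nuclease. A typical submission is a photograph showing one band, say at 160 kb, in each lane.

Record "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded" until these checks are complete.

1. Compare equally loaded lanes. Brightening after S1 hints that a circle has left the well and joined the band, but loading and copy number also affect intensity.
2. Sequence the isolate and examine every unplaced contig, especially those with replication genes. Confirm candidate circles by outward PCR and junction sequencing, since coverage alone cannot resolve replicons.
3. Blot both lanes with the wells attached, using a unique probe for each replicon, checked for cross-hybridization. This matters most, because a hidden circle marks the untreated well and the S1 band, while the visible plasmid marks both bands.
4. Cut each plasmid once, far from any putative ends, because some circles also migrate untreated. Circles give one full-length fragment. Linear molecules give two shorter ones, though a probe may detect only one.
5. Match every replicon to the gel before entering a count. Linear plasmids can assemble short, so unequal contigs may share a band.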